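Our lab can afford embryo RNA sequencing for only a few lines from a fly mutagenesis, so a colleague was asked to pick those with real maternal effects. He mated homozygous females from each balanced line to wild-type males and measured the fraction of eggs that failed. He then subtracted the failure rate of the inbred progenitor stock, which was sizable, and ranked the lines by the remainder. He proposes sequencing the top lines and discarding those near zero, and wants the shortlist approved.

Keep every line for now. A progenitor that loses many eggs is not a healthy baseline, and its losses are not a fixed amount to subtract. A line may have shed that defect during crossing and lose just as many embryos to its mutation, thereby scoring zero. Ranking against balancer sisters alone risks the opposite error, because they mask recessive background defects. Rebuild the shortlist using both controls and the stage of failure.

1. Mate mutant females, their balancer sisters and progenitor females to a single wild-type stock. Where two independent alleles exist, combine them in the mothers to complement unrelated induced mutations.

2. Score 300 to 400 eggs per genotype after 48 hours at 25°C, taking hatch rate as one minus the fraction unhatched. Compare the controls first. A wide gap means hatching cannot establish a partial effect. Lines whose eggs never hatch have less need of staging.

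3. Fix short collections about 50 and 90 minutes after laying, aiming for at least 150 eggs per cross. Stain with DAPI. Use cycle ≈ 1 + log2(nuclei) through cycle 8, and estimate later cycles from peripheral nuclei.

4. Model cycle by ordinal logistic regression on maternal genotype and collection time. Test the three pairwise P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.

5. Locate the background arrest by comparing the controls. It may precede completion of the first mitosis, but support for that is limited, so let the slides decide. Remove embryos stalled at that stage from every genotype and refit. Present both analyses and the fractions excluded.

6. Shortlist lines for which the controls now agree and the mutant differs from each. Where a mutant resembles the progenitor, background remains a sufficient explanation.

A mutation acting at the same stage as the background will be missed by this exclusion. Outcross such lines or attempt transgenic rescue before either sequencing or discarding them.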